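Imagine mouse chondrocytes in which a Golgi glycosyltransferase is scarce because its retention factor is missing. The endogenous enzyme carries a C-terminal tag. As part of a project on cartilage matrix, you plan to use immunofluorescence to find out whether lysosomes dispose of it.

**Most people would first stain after overnight bafilomycin. What could go wrong?**
Rescued enzyme could appear in the Golgi despite normally being digested in lysosomes. The precedent is only unquantified GNPTαβ staining in one human knockout line.

**What should you do instead?**
Blot untreated mutant and wild-type cells, and their isolated lysosomes, for enzyme and tagged fragments. In parallel, give E64d, leupeptin and pepstatin A for 24 hours before isolation and staining.

**Do empty-looking untreated lysosomes exclude delivery?**
No, digestion can erase the signal. Conclude delivery if mutant lysosomes contain extra enzyme or fragments in either arm.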